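A few hours at 35°C should empty a heat-sensitive yeast mutant of its unstable DNA ligase. Yet I read that strains apparently rescued by deleting another gene can have their ligase back, possibly through compensating mutations selected during growth. Independent isolates can mislead together.

What I take from this is that struggling cells give way to variants that escape the struggle, and repeating the construction repeats the selection.

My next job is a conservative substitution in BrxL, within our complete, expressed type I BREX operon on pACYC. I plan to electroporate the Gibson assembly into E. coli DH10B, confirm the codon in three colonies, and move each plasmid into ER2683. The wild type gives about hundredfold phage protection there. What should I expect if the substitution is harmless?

All three clones must grow up carrying a working, potentially harmful system in the same intermediate strain. If that is costly, each colony is likely to descend from a cell that got rid of the cost. My substitution corresponds to the yeast deletion, the visible change that gets the credit, and damage elsewhere in the operon corresponds to the hidden mutation. Here escape would remove a function, so I could see little protection three times over and confidently call the residue essential.

That is what I should expect from this route, because DH10B yields inactivated assemblies of this operon, probably through intolerance. Direct transformation of ER2683 yields correct ones. I'll drop DH10B, select ER2683 transformants on 25 µg/mL chloramphenicol, and sequence several plasmids completely. I'll also assemble the wild type. Should both come back with varied damage, I'll suspect the host before picking more colonies.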